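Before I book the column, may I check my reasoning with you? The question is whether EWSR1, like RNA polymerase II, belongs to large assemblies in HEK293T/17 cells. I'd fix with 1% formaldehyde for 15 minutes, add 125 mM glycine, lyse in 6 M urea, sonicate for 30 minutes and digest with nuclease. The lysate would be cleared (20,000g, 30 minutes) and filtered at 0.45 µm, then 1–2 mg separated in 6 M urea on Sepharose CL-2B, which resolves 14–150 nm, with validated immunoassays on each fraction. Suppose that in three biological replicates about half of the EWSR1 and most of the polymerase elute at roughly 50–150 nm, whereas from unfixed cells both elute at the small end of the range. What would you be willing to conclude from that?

Let's start with what survives the preparation. In 6 M urea most noncovalent complexes come apart, so the unfixed sample shows us where the released proteins run. A shift to 50–150 nm after fixation means that they were covalently trapped in something much bigger. Unfolding alone can't explain it, since both samples see the same urea.

We should ask whether formaldehyde simply ties most of the cell's protein into large particles. It bridges groups only a few ångströms apart, and building a particle this size takes many links. A 15-minute treatment at 1% is limited fixation that favours persistent neighbours, so we'd expect much of the soluble protein to remain as monomers or small complexes. To undermine the reading, bulk protein would have to shift about as strongly as EWSR1, which is unlikely under these conditions. The total protein profile from the same run will show us that comparison.

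Could we instead be seeing individual proteins strung along DNA or RNA? That would require long stretches to survive both 30 minutes of sonication and digestion. With a urea-tolerant enzyme such as Benzonase, we'd expect mainly short, protected pieces to remain. These may be part of an assembly, but loose tethers are unlikely to account for half of the EWSR1.

So we can conclude that a substantial share of EWSR1, like polymerase II, belongs to large assemblies in these cells, which crosslinking preserves through denaturing extraction. The figure of one half applies to the material recovered after spinning and filtering, and the sizes describe the extracted particles, which could be fragments of larger structures. Co-elution doesn't establish that the two proteins share particles or that these are condensates, although immunoprecipitating from the large fractions would address the first point. For the question you've posed, go ahead and book the column.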